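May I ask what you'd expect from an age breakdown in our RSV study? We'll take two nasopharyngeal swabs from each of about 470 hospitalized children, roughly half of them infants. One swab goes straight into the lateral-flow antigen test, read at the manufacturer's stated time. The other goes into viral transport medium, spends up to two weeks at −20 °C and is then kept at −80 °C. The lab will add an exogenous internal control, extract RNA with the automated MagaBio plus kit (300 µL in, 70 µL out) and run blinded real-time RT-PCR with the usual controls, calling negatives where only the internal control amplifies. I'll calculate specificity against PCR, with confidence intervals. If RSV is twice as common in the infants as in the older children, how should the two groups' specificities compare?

Specificity is calculated only among PCR-negative children, as the fraction whose antigen test is also negative. It depends on how often the strip produces a line without RSV, through nonspecific binding or misreading, for example. Having more infected children in a group shrinks that denominator without changing the rate.

Prevalence could creep in if the reference missed real infections. A failed extraction would turn a correct antigen result into an apparent false positive, and that would happen more often among the infants because more of them are infected. But your internal control goes in before extraction, and you only call a negative when it amplifies. A failed extraction or substantial inhibition would therefore give an invalid result, which stays out of the specificity calculation. The control can't report on RNA lost during storage, but a child with enough virus to turn a strip positive is usually orders of magnitude above the PCR detection limit. Modest losses over two weeks at −20 °C wouldn't close that gap. So I wouldn't expect enough missed infections to separate the groups.

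What will differ a little is precision. Suppose, for illustration, that RSV prevalence is 50% in infants and 25% in older children, with 235 in each group. You would have about 118 and 176 PCR-negative children. At 98% specificity, that means only about two to four false positives per group, so a gap of a percentage point or two could easily be chance.

I'd expect the two specificities to be about the same, probably both high, with a somewhat wider confidence interval for the infants. Their higher prevalence will show up in the predictive values, making a positive antigen result more reliable in infants and a negative result somewhat less so.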